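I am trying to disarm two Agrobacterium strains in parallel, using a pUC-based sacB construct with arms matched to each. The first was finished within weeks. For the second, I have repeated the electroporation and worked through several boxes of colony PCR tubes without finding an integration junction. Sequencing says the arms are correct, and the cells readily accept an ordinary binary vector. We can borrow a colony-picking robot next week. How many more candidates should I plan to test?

I would spend that week cloning. Your construct cannot replicate in Agrobacterium, so it must integrate almost immediately. That can succeed in one strain and yield nothing in another, leaving the robot nothing to find.

Move your arms, about 1 kb each and beyond the outermost T-DNA borders, onto a borderless pVS1 plasmid. Between them goes a spectinomycin resistance and sfGFP cassette with a same-direction FRT site at each end. The backbone gets sacB, eforRed and a second resistance gene. You need both colors because a free plasmid also confers resistance.

Check that the parent is sensitive, then select transformants on 100 µg/mL spectinomycin at 28°C for three days. Give about eight of them separate overnight cultures without antibiotics, as going straight to sucrose can leave the plasmid in place. Plate on M9 with spectinomycin and 10% sucrose, and purify colonies that turn green and never redden.

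Amplify from outside both arms, remove the cassette with an unstable Flp plasmid, cure it, and sequence the genome. No reliable screening number exists for this design, so let your first plates guide you.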